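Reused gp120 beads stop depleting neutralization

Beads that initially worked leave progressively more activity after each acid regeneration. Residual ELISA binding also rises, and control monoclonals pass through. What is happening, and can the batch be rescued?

Most likely the acid is progressively denaturing the gp120, and that damage isn't usefully reversible. Conformational epitopes such as the CD4 binding site tend to go first. Two other possibilities are tightly bound antibody that survives elution and blocks the sites, and loss of gp120 from the beads, which becomes the leading suspect if it is attached through a His tag or capture antibody.

To tell them apart, compare small aliquots of used and fresh beads. First stain with anti-human IgG alone, since a strong signal means retained antibody. Then use directly labeled VRC01 and an antibody to a linear gp120 epitope. Losing VRC01 binding while keeping the linear signal indicates denaturation, and losing both without retained IgG indicates lost protein or beads.

Only blocked beads are worth trying to rescue. Treat a small portion with 3 M magnesium chloride, wash thoroughly and see whether it depletes a control monoclonal again. Otherwise, couple fresh gp120 covalently and treat the beads as single use. If protein is too scarce for that, limit each exposure to pH 2.7 glycine to a minute or two, neutralize immediately and check monoclonal depletion before every reuse.

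Repeat any adsorptions done since the beads began to fail, because the leftover neutralization could be mistaken for trimer-specific or gp41 antibodies.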